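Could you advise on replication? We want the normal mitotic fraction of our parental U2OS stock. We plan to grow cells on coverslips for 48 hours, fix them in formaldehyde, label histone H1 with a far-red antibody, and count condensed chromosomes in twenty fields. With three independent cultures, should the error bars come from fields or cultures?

Labelling chromatin in order to measure division makes me pause, since a probe attached to a working structure can alter its behaviour in every sample. The far-red histone fusion in FUCCI-4, H1-Maroon1, can impair U2OS proliferation when stably expressed from lentivirus. People making those lines should delete it before packaging and read G1, S and G2 from the other three reporters.

But such interference needs a cell that is still alive. Your antibody arrives after fixation, when the mitotic fraction can no longer change, so stain as planned. Pool the twenty fields within each culture, divide mitotic cells by total cells, and report the mean and standard deviation of the three culture values.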